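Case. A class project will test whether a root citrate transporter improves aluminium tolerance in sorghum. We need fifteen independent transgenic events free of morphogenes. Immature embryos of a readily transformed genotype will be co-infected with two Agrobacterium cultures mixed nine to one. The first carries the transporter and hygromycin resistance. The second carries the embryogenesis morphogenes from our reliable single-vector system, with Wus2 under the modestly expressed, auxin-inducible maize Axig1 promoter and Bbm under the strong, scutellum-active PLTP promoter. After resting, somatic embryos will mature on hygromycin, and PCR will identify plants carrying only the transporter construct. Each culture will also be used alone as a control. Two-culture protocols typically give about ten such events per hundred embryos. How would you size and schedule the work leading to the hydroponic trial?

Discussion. At ten events per hundred embryos, fifteen events would need 150 embryos, or about 300 with a margin. That rate, however, comes from other two-culture protocols, and it applies only if this helper can induce embryos from cells that never integrate its DNA.

Success as a single vector does not establish that ability, because there the morphogenes act inside the cell being selected. From knowledge of these proteins, Wus2 can move into neighbouring cells, whereas Bbm is thought to act mainly where it is made. This construct therefore expresses the mobile factor modestly and the resident factor strongly. Strong Wus2 expression also tends to prevent the producing cell from regenerating, a useful counterselection that this construct was designed to avoid.

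The plausible result is that embryos arise mostly from helper-containing cells. Hygromycin would remove those lacking the transporter, leaving mainly co-transformants for PCR to reject. Plates could look productive while yielding few usable plants.

Could something else rescue the yield? Transient morphogene expression and unaided regeneration of this amenable genotype should supply some clean events, but neither assures ten percent. The nine-to-one ratio reduces helper delivery without increasing its reach. Segregating out the helper is possible for unlinked insertions, but depends on fertile plants and adds screening. The single-culture controls provide baselines, although neither reveals co-integration in the mixture.

A yield well below ten percent thus seems more likely than not, and the helper should change before the work is scaled up. The plan is to obtain or build one with strongly expressed Wus2, such as an enhanced PLTP version, and compare it with the existing helper on about 100 embryos each, retaining the planned controls. The deciding count is independent, rooted, transporter-positive plants lacking morphogenes, available after roughly three months.

Production should then aim for twenty events at the measured rate, meaning 200 embryos at ten percent or 1,000 at two percent. Allowing another three months for production and four to five for seed, the hydroponic trial belongs about a year after the helper is ready.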